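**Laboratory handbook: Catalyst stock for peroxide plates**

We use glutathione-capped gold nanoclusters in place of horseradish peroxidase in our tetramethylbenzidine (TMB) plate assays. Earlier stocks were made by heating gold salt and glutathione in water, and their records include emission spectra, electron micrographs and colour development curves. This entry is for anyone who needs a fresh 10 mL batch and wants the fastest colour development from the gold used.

Set the reaction mixture to about pH 10 before it goes on the heat. Left alone it is near pH 2, and the resulting clusters are some thirtyfold slower despite similar size and ligand content.

1. Combine 7.36 mL water with 1.00 mL fresh 20 mM HAuCl₄, then quickly add 1.50 mL of 20 mM reduced glutathione. This supplies 1.5 thiols per gold.
2. Add 140 µL of 1 M NaOH, measure the pH and correct it to about 10. The base must be present while the clusters grow.
3. Prepare a 1 mL control with water replacing the NaOH. The procedure has had little independent checking, and this vial shows what it gains in our hands.
4. Stir both at 500 rpm and 70 °C for 24 hours. Leave out borohydride and ethanol, because they yield poorer catalysts.
5. For protease sensors only, add cysteine-terminated substrate peptide to about 0.5 mM and continue at 70 °C for 12 hours. The cysteine anchors it to the gold.
6. Exchange into phosphate-buffered saline three times in 10 kDa centrifugal filters at 5,000 × g for 15 minutes, then pass through a 0.22 µm filter. This removes leftover reagents and large aggregates.
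7. Assay equal gold concentrations in TMB with 1 M peroxide at about pH 3. Even clusters grown in base lose activity in a neutral assay.
8. Subtract the cluster-free blank's slope from each initial linear slope at 652 nm. Dilute if a trace curves early, since curvature understates the rate.
9. Accept the stock on its rate. Cores should be near 1.7 nm, but neither size nor glow establishes activity. If the control is nearly as fast, recheck the growth pH and try several NaOH doses.

The optimum could lie above pH 10. Screen again if you change the metal, ligand or substrate, or need luminescence.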